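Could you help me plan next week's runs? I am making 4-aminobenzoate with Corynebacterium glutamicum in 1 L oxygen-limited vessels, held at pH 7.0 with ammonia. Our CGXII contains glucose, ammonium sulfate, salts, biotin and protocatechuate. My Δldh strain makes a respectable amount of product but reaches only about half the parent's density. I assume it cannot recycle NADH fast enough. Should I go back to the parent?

Keep the mutant for now. Your recipe lacks urea, which can bring Δldh growth close to the parent's, so the defect may be fixable. Less acid draws less ammonia, and urea supplies both nitrogen and CO2, although the mechanism is unsettled.

Run both strains in replicate with and without 5 g/L filter-sterilised urea, keeping ammonium sulfate and oxygen supply unchanged. Have acid ready. The evidence is narrow, so your product needs this check.

Shortlist by titre per dry biomass, watching absolute titre too. If growth recovers, compare both in fed-batch with urea, where the mutant may win.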